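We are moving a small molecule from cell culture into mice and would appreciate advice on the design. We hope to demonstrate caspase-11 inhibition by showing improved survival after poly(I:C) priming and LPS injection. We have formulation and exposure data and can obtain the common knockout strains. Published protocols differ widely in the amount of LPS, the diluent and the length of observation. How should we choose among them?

Let *Tlr4*−/− mice determine your dose. It is tempting to choose one that most *Casp11*−/− mice survive, but death there can require TLR4 despite priming, so blocking that receptor would look like success.

Give 10 mg/kg poly(I:C), then ultrapure O111:B4 LPS seven hours later, both intraperitoneally. Dilute in PBS, because insulin-containing Opti-MEM promotes a TLR4-dependent hypoglycemic shock. Bracket 25 mg/kg in wild-type mice and both knockouts, as the evidence for that number is limited to one colony. Select the lowest dose consistently producing humane endpoints without TLR4, watching beyond 48 hours to catch late deaths. Caspase-11 knockouts must retain some benefit. If no dose achieves both, survival cannot isolate your target.

Expect roughly a quarter of those knockouts to survive, and leave the dose where it is. A selective drug will at best match them, so power a log-rank comparison from your pilot and track temperature too.

Finally, run drug against vehicle in wild-type and *Tlr4*−/− animals. Look for protection in the latter, and back it with binding or enzyme data, since downstream inhibitors could also protect.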